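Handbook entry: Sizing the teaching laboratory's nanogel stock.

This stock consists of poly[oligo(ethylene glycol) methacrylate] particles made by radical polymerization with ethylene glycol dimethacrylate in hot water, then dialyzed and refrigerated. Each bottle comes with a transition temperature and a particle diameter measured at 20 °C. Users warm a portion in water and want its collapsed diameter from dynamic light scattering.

1. Confirm the stock's identity. Hot sizes can disguise failed crosslinking when ready-made chains are heated in water with a small dithiol and amine, which is why those ingredients are dripped in together from tetrahydrofuran. Here, dimethacrylate built the network during polymerization, so no reagent needs to enter.
2. Dilute with deionized water, because salt encourages clumping.
3. Equilibrate well above the transition temperature, so that shrinkage is complete.
4. Measure as usual and report the stable reading as the collapsed diameter, since these particles are already crosslinked.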